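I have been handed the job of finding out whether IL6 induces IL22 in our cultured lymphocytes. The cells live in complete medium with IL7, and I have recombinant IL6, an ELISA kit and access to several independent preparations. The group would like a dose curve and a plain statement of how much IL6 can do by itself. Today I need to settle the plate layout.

My habit would be to leave the medium unchanged and subtract the vehicle wells. But that removes only what IL7 does alone. If it also makes IL6 more effective, I would credit the extra IL22 to IL6, and a clean baseline would give me no warning. The evidence for that synergy is just one mouse lymphoma line, so I have to measure it here.

1. I will wash the cells thoroughly and use IL7-free medium for resuspension and every dilution. I will also check the recipe for TNFα and IL1β, which would need the same handling.

2. I will run 0, 1, 10 and 50 ng/ml IL6 both without IL7 and with our maintenance concentration. The low doses matter because a plateau could hide the boost.

3. Each arm gets a positive control, such as 10 ng/ml IL23 for ILC3s. In quadruplicate, that makes 40 wells. If cells run short, I will sacrifice a dose and keep both arms.

4. After 24 hours I will measure IL22 and count living cells in each well. This limits deprivation, though enhancement might take 48 hours to appear.

5. From the means at each dose, I will calculate A = IL6 alone − vehicle and B = both − IL7 alone. The group is asking for A. If B − A is consistently positive across preparations, the response is more than additive.

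6. I will redo those sums per viable cell and check the positive control without IL7, since ailing cells would shrink A and create apparent synergy.

If withdrawal damages the cells, I will shorten the assay or find the lowest IL7 dose that keeps them healthy, labeling that result as conditional on IL7. My report will also mention that earlier priming may outlast the wash. Should the group only want the response in our usual medium, constant IL7 will do, provided we say so.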